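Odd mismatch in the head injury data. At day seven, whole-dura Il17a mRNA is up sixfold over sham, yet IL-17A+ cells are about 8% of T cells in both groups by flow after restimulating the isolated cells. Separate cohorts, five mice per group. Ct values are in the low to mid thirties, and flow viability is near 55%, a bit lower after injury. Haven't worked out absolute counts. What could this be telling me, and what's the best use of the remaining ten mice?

My best bet is that injured dura contains more T cells, so the same 8% means more IL-17 producers. Restimulation also measures what cells can make, whereas tissue mRNA reflects what they were doing, so both results could be right.

Neither measurement is solid yet, though. Ct values in the thirties make fold changes noisy, and 55% viability could hide selective loss of activated cells.

1. Before using mice, reanalyze your files for T cells as a share of CD45+ cells and, if stained, gamma delta T cells, the main dural IL-17 source.
2. Rerun the cDNA in triplicate with a probe assay, two stable reference genes and no-RT controls. If shams sit at the detection limit, don't quote sixfold.
3. Use five injured and five sham mice at day seven, digesting each dura gently. Stain about a third immediately with counting beads for viability, CD45, CD3, CD4 and TCR gamma delta.
4. Sort T cells from the remainder straight into lysis buffer for Il17a qPCR with preamplification, avoiding culture losses. If sorting isn't practical, save half of each dura for RNA before digestion.

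More T cells with unchanged Il17a per cell supports accumulation. Similar numbers and subsets with more transcript supports activation. If neither changes, suspect the original qPCR, poor recovery or another source, such as ILC3s.

If you repeat the IL-17A staining, stimulate each dura intact with PMA, ionomycin and brefeldin A for four hours and digest afterwards, since dural cells can survive stimulation poorly once dissociated. The gain is uncertain, so first compare viability and live T cell counts with both orders on spare duras.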